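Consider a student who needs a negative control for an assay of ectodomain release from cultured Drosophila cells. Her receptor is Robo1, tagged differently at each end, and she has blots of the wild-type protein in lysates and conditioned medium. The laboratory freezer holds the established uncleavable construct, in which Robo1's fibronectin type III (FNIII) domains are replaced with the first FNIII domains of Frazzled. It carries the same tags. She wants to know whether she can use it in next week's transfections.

Use the existing chimera, after confirming by sequencing that it has the established swap boundaries. This design is already known to block cleavage of the receptor she is studying.

Trouble arises when the design is carried to a different receptor. In Robo3, the corresponding swap leaves cleavage unchanged in cultured cells and removes detectable binding to RPTP69d, a partner that increases the amount of Robo3 at the surface. Poor signaling by such a protein could be wrongly blamed on a lack of shedding. Work on Robo3 therefore calls for mapping the cut directly and screening small mutations for both cleavage resistance and partner binding. That caution rests on a single chimera in culture, and it does not undermine the original design. The student's receptor is Robo1, so she has no need to map a site or redesign anything.

The assay proceeds in the ordinary way.

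1. Transfect the verified chimera, wild-type Robo1 and empty vector in parallel. Adjust the DNA amounts so that the two receptors are expressed at similar levels.
2. Condition equal volumes of medium for the same length of time. Clear the medium by centrifugation so that detached cells do not contribute receptor.
3. Lyse the cells on ice with protease inhibitors to limit cutting during extraction.
4. Probe the lysates for the cytoplasmic tag and the medium for the extracellular tag, keeping all signals within the linear range. Use the empty-vector lanes to identify background bands.
5. For each lysate, divide the fragment signal by the sum of the fragment and full-length signals. Repeat with independent transfections.

The chimera should give a clearly smaller cleaved fraction than wild type and release less ectodomain. With that routine confirmation, it serves as the negative control she needs.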